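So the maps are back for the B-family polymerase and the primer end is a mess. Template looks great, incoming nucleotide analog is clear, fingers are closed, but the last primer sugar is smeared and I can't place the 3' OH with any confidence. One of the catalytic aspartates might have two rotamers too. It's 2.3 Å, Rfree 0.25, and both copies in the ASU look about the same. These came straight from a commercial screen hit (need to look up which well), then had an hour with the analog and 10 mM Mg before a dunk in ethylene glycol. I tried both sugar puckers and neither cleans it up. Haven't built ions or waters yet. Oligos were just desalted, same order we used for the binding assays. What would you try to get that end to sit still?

My best bet is an incompletely occupied metal A site, which would loosen both the 3' OH and that aspartate. Look up the well first, because citrate, phosphate or low pH can undermine 10 mM Mg.

Build the ions and waters, then inspect an omit map for octahedral coordination near 2.1 Å. If A is weak, resoak in chelator-free liquor near pH 7.5 with 50 mM Mg, or 5 mM Mn for anomalous confirmation. Keep metal and analog in the cryo, since even a dunk can strip metal. If the well was rich in calcium, some may linger at A despite soaking, so check for excess density or anomalous signal before adding Mn.

Next I'd suspect mixed primer ends, from exonuclease trimming or desalted oligos. Mass spectra of washed crystals and stock primer will distinguish them. Use exo-minus enzyme or purified oligos accordingly. If the smear persists, model two conformers.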